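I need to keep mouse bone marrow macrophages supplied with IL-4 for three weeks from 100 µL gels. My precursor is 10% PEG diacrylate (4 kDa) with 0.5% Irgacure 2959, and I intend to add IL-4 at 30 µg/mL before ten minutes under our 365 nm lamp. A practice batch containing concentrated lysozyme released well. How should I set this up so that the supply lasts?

Add the IL-4 only after curing. At your dose, expect photocuring to leave almost nothing detectable, probably because radicals consume an amount that concentrated lysozyme can easily spare.

Cast blank gels containing 5% 3-sulfopropyl acrylate potassium salt, whose negative charge slows the escape of positively charged proteins. Give them five days in PBS, sterilise and rinse them, then incubate each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C. Evidence for weeks of release is limited to collected medium in vitro, so test your week-three samples against equally concentrated fresh IL-4.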